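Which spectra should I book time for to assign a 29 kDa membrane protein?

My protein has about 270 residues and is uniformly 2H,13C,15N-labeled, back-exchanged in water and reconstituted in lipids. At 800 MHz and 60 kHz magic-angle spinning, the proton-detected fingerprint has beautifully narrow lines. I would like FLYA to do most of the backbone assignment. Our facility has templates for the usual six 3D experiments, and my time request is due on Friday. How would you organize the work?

Best answer: Request time for those six plus one complete extra pair. At your size, the six alone may let FLYA assign only a quarter of the chain, however narrow the lines. The likely reason is that carbon shifts are tied together only by their amide peak. When amides overlap, you cannot tell which carbons belong together, and each carbon shift matches several possible neighbors. Either pair below can roughly double coverage, while further spectra tend to add little.

1. Record (H)CANH, then use short trials to estimate how long the less sensitive experiments will take.

2. Complete the standard set with (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH.

3. If you have enough signal, add 4D (H)COCANH and (H)(CO)CACONH, perhaps with nonuniform sampling. They attach each amide to its own CA/CO pair and to the preceding residue's pair, so every link matches two carbons at once.

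4. Alternatively, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. These show the preceding and following nitrogen, respectively, and need no carbon matching.

5. Define the experiments in the FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, ten runs, a population of 50 and 15,000 iterations. Keep shifts that agree in at least 80% of runs. Count residues only in stretches of two or more, with at least two assigned backbone atoms apiece.

6. Repeat with subsets of your peak lists. Once coverage levels off, extend by hand, and verify every automated stretch in the spectra, preferably the 4Ds.

These expectations rest on limited evidence and describe FLYA's confidence, so do make the checks in step 6. Neither pair is known to be more efficient, and neither restores signals lost to motion or incomplete back-exchange.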